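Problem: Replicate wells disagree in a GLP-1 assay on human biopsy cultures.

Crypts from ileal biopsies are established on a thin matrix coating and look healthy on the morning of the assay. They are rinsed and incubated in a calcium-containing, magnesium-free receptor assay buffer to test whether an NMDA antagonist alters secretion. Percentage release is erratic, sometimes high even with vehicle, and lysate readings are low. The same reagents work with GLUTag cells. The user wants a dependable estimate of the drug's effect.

Likely cause: The crypts may be detaching for lack of Mg²⁺. It is left out to unblock the receptor, but it also supports integrin binding, for which calcium is a weak replacement. Success with a cell line offers no reassurance. Crypts lost in rinses reduce the signal, while those lost during incubation inflate 100 × supernatant / (supernatant + lysate). This explanation comes from a single unquantified observation, and neither the mechanism nor the remedies have been validated.

Remedy:

1. Photograph marked fields before rinsing and after incubation to confirm the loss. Do not interpret increases from wells with fewer crypts or reduced total hormone.

2. Restore 1.2 mM MgCl₂ to all rinses and treatments. This is the essential correction. The rest of a suitable saline is, in mM, 138 NaCl, 4.5 KCl, 2.6 CaCl₂, 4.2 NaHCO₃, 1.2 NaH₂PO₄, 10 HEPES and 1 glucose, with 10 µM glycine and 0.1% fatty-acid-free BSA, at pH 7.4.

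3. Reduce Mg²⁺ during treatment only after a complete mock assay at 1.2, 0.6, 0.3 and 0.1 mM. Go no lower than the level at which attachment, LDH leakage, basal release and forskolin/IBMX stimulation all remain unchanged.

4. Estimate the unblocked fraction with the neuronal approximation 1 / (1 + [Mg²⁺] × exp(−0.062V) / 3.57), in mM and mV. Even 0.3 mM leaves only about 22% unblocked at −60 mV, so a negative result is inconclusive.

5. If every reduction harms the cultures, try mild KCl depolarization with equally depolarized controls. Otherwise, move Mg²⁺-free work to a tolerant line verified to express GLP-1 and the receptor subunits.

6. Retest the antagonist alone and with agonist plus glycine, trying both 10 µM glycine and a 300 µM supplement. Allow for a rise or a fall.

7. Centrifuge all supernatants to clear floating cells, and repeat the attachment check for every donor.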